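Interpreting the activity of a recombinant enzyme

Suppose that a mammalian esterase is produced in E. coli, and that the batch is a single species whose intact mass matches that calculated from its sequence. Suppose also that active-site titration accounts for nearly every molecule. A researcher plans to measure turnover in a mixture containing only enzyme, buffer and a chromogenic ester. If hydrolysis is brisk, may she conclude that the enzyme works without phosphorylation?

She may, although bacterial origin alone would not justify it. A protein with no kinase domain can be recovered from E. coli with phosphate on serine or threonine, and in the ubiquitin ligase SINA2 this phosphate underpins much of the activity seen in vitro. When a preparation's modification state is unknown, one therefore compares phospho-signal and activity before phosphatase treatment, after it, and after rephosphorylation.

In this example the state is known. Each phosphate adds about 80 Da, so agreement with the calculated mass shows that the bulk of the protein carries none. A trace of modified enzyme could escape the spectrometer, but the titration shows that nearly all the molecules are active, so catalysis is not confined to a hidden minority. Finally, a reaction containing neither kinase nor ATP offers no means of phosphorylating the enzyme during the measurement.

Whether a kinase could make the esterase faster is a separate question. For the question asked, she should run the assay as planned and report hydrolysis as the activity of unphosphorylated enzyme.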